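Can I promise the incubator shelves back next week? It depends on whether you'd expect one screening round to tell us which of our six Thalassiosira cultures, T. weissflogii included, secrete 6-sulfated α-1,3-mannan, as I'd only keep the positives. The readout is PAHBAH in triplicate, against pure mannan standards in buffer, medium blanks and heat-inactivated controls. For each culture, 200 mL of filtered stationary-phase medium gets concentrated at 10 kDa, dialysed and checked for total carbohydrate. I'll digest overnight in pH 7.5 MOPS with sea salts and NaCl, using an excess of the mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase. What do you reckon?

Dialysis should remove the small sugars and medium salts that would confuse PAHBAH, and a large secreted mannan should stay above a 10 kDa membrane. The sea salts you add back provide the calcium that GH92 needs. Calcium and magnesium can also affect the alkaline colour reaction, but standards in the same digestion buffer share that effect. Heat-inactivated controls account for reducing material already in the sample or enzyme stocks, so an increase over them would be good evidence for your mannan.

I'm less comfortable with the negatives, which are the cultures you'd throw away. The membrane concentrates everything else large in stationary-phase medium, including proteins and other sulfated or acidic polysaccharides, and dialysis leaves all of that in. Those polymers could tie up enzymes that recognise a sulfated substrate, or associate with the mannan and shield it, particularly once divalent cations return. Because the digestion is sequential, hindering the sulfatase alone could suppress most of the signal. NaCl, excess enzyme and an overnight incubation all reduce this risk, but an excess judged on pure mannan may not be an excess in a crude concentrate.

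None of your controls would distinguish that from absence. The standards lack the secreted material, as do the medium blanks, and total carbohydrate only says that some sugar was recovered. Even a positive T. weissflogii wouldn't clear the other five, since each releases its own mixture. One round may well work, but as planned it could give you convincing positives alongside negatives you can't interpret.

In that same round, spike an aliquot of each concentrate with a modest amount of pure mannan before digestion. Where the spike gives the expected increase and the unspiked sample gives none, call the culture negative under these growth conditions and discard it. Where a negative also suppresses the spike, keep the culture, clean up its concentrate by anion exchange and digest again. Tell them next week is possible, but don't promise the shelves until you've read the spikes.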